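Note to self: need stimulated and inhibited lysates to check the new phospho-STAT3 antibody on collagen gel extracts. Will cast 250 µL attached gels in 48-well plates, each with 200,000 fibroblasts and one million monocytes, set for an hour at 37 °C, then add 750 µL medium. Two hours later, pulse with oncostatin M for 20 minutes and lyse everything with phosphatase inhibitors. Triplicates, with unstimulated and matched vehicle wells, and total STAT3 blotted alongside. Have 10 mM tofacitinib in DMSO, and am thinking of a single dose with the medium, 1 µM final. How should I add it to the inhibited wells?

The gel is mostly water and shares the drug with the medium, so the final volume is 1 mL per well. A final concentration of 1 µM therefore needs 1.33 µM in the 750 µL you add. That corresponds to only 0.1 µL of stock per well, too little to pipette reliably, so an intermediate dilution and a master mix are needed. The resulting 0.01% DMSO is negligible and is covered by your vehicle wells.

Each gel will be roughly 2.5 to 3 mm thick and, being attached, accessible mainly from above. A small molecule such as tofacitinib diffuses about that far in two hours, so the bottom may not have fully equilibrated, but 1 µM leaves a useful margin over the concentrations that ordinarily inhibit JAK signalling. Oncostatin M moves much more slowly and will mainly reach the upper half millimetre or so in 20 minutes. The cells it stimulates will thus be those best exposed to the inhibitor, and there is no need to cast drug into the collagen. Deeper cells will dilute the signal, but oncostatin M activates STAT3 strongly in fibroblasts, and an antibody check needs only a clear contrast.

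The coculture may generate some phospho-STAT3 through its own IL-6. The unstimulated wells will show that, and phosphorylation acquired during setting should decay once the JAKs are inhibited. Total STAT3 will distinguish lost phosphorylation from poor extraction. Tofacitinib is stable enough over this period for a single dose, although it is reversible and should stay present during the pulse.

Dilute 2 µL of the 10 mM stock into 198 µL of medium to make 100 µM, then add 40 µL of that to 2.96 mL of warm medium. Put 750 µL on each of the three inhibited gels once they have set, and prepare the vehicle medium identically from DMSO. Two hours later, add oncostatin M in a small volume directly to the medium already in the wells, and lyse at 20 minutes as planned.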